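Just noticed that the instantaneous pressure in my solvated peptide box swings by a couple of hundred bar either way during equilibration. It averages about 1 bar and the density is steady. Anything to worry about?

No, that's completely normal. An average near 1 bar and a steady density are just what you want, and swings of a couple of hundred bar are typical for a solvated peptide box.

Instantaneous pressure is calculated from kinetic energy and the forces between atoms, with large contributions that nearly cancel. Water is also barely compressible, so a volume change of just 1% corresponds to roughly 200 bar. The fluctuations shrink only with the square root of the number of atoms, so they will continue throughout production. Even the average over a short run can miss the target by several bar, which makes density the more useful guide.

If the temperature and potential energy have also levelled off, go ahead with production:

- Continue from the equilibration checkpoint to keep the velocities and box dimensions, and release any position restraints you no longer need.
- Use a barostat that gives correct volume fluctuations, such as stochastic cell rescaling, Parrinello-Rahman or Monte Carlo. In GROMACS, C-rescale with a coupling time of 2 to 5 ps is a good choice. There's no need to tighten the coupling to suppress the swings.
- Allow for the peptide relaxing much more slowly than the water, and use its Rg and secondary structure to decide how much early production to discard.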